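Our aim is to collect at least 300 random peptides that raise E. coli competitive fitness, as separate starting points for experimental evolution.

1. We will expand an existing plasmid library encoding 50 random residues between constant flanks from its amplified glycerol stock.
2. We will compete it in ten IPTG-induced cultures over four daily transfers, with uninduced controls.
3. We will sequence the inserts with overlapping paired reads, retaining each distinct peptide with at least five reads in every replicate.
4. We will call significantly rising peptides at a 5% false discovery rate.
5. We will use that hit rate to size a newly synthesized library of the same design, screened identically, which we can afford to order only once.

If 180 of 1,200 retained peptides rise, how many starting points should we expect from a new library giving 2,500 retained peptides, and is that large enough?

The simple calculation gives 15% of 2,500, or 375 hits, and roughly 356 after allowing for false discoveries. That clears 300, but only if each retained peptide represents a separate draw from random sequence space, and I doubt the outline ensures that.

The existing library has been amplified, stored and regrown, so some founders may be very abundant and accompanied by mutant descendants. PCR before sequencing adds further variants. Step 3 counts each one as a distinct peptide, even if it differs from its parent at a single residue. When a parent rises, its nearly identical relatives can rise with it and all be called significant. A few successful founders could thus supply many of the 180 hits. A fresh synthesis should be more even, with more of its retained sequences being unrelated, so I would not expect it to reproduce that rate.

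Do the safeguards remove this risk? Overlapping reads correct most sequencing miscalls, but both reads agree on a mutation already in the template. Requiring five reads in every replicate removes sporadic errors, yet variants in the shared stock enter all ten cultures, and common PCR errors from an abundant parent can recur in each. The false discovery rate doesn't help, because these sequences really are rising. I am less worried about host or backbone mutations driving the increases, since the uninduced cultures should expose most advantages unrelated to expression.

Fortunately, the relatives are easy to recognize. Two independent stretches of 50 random residues will essentially never be nearly identical, so I can group the inserts into founder families with little ambiguity once the constant flanks are removed.

The margin is thin. Getting 300 from 2,500 requires a true hit rate of 12%. If, purely for illustration, the 180 hits collapsed to 60 families and the 1,200 peptides to 1,000, I would expect only about 150 starting points.

I would therefore not accept 375 or place the order yet. I would cluster all retained inserts, repeat the test on family counts, and size the new library from the fraction of families rising, using its lower confidence bound and counting the target in independent founders. I am confident this is the right unit, but whether 2,500 is enough remains unknown until that recount.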